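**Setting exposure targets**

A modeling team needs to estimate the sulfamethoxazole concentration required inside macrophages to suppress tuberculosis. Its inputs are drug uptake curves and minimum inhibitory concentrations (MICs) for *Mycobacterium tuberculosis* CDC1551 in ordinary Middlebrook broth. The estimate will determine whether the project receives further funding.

A target calculated from these inputs could be over tenfold too high for this strain. CDC1551 has defective MetH, and vitamin B12, absent from the broth but apparently available intracellularly, represses its remaining methionine synthase, MetE. The resulting folate trap strengthens sulfonamides.

Before modeling, obtain MICs in unsupplemented broth, with 1 µM B12, and with B12 plus 1 mM methionine to check for simple starvation. Drug-free controls must grow. Include a MetH-intact strain, and model each genotype separately from its B12 value. Support is narrow and preclinical, so validate both targets in macrophages.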